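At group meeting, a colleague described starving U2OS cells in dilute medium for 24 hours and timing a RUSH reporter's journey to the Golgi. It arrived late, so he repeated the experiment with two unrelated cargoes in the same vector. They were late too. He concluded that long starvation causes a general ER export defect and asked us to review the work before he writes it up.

The conclusion is premature. Swapping cargoes left the biotin-dependent release step unchanged, and starvation may slow that step itself.

He should time a self-aggregating FKBP cargo freed by 50 µM synthetic ligand, and measure the initial brightening of new puncta of natively tagged ERGIC-53, which requires no trigger. Both can look normal after prolonged starvation despite a persistent RUSH delay. Alongside fed and 24-hour cultures, a 2-hour starvation would check that each assay detects slowing. His claim stands only if both additions also slow at 24 hours. Otherwise, he should restrict it to the affected cargoes or assays.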